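## Apparent RNase H1 stability plateaus in the cold

In wild-type E. coli RNase H1, the apparent unfolding ΔG from two-state fits of denaturant melts levels off below 15°C instead of falling. The plateau depends on one cysteine, C63, even with reducing agent present. Variants lacking that cysteine do not show it, so the cysteine-free protein is a misleading guide to the wild type in the cold.

The heat capacity of unfolding, ΔCp, comes from the curvature of ΔG against temperature. The usual Gibbs-Helmholtz fit to all temperatures cannot describe a cold plateau, and including those points flattens the curve and lowers the fitted ΔCp.

## Fitting ΔCp above the plateau

For this protein, fit only values measured at 15°C or higher, and report the colder values separately. This cutoff has been used in practice, but its accuracy has not been compared with that of a full-range fit. It also leaves fewer points to constrain the curvature, so report how ΔCp changes when the cold points are included.

## Checking cold points in another construct

For another protein or variant, run replicate melts of that exact construct at 5°C and 10°C. Fit five or more warmer temperatures in the same buffer, and compare the cold values with that curve's prediction interval. If they lie consistently outside it, first try excluding them, and report ΔCp both ways. If they follow the curve, keep them, although a wide interval or similarly distorted warmer points can hide a plateau. This check detects a deviation without identifying its cause.

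## Whether longer incubation could recover the points

A departure from two-state unfolding is an untested explanation. The plateau persists after overnight incubation, but slower equilibration remains possible.

If you need the cold points, prepare matched denaturant series from folded and unfolded protein at 5°C. Keep the cysteines reduced, include a cysteine-free control, and read after one, three and seven days. If the series converge and the plateau disappears, use the equilibrated values. Otherwise, leave those points out.

## When to keep the full temperature range

The plateau is established for E. coli RNase H1 in guanidinium chloride melts followed by circular dichroism, at pH 5.5 with 1 mM TCEP. Other proteins and conditions need their own check.

Every normal stability curve is flat near its peak, so flatness there without a trend in the residuals is no reason to discard data. When cold values fall along the predicted curve, fit them all. When they plateau above it, fit the warmer range.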